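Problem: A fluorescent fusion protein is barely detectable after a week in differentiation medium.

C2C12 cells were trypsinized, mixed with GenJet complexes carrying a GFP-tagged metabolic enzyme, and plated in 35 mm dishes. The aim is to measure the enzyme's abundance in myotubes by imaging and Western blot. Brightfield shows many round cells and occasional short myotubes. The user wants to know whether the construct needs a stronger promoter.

Blaming the promoter would mistake poor differentiation for a poor construct. Cells given GenJet in suspension fuse badly, possibly because detachment and concentrated polymer stress them. Plating more cells does not rescue this.

Repeat the transfection on attached cells:

1. Grow myoblasts to roughly 95% confluence in their final dish.
2. Incubate 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature.
3. Aspirate the dish, wet the monolayer with 200 µL fresh serum-free DMEM, and add the complexes drop by drop.
4. Hold at 37°C for 20 minutes, then supply 2 mL warm growth medium.
5. After 3.5 hours, wash with PBS and begin differentiation in medium containing 2% horse serum and 1 µM insulin. Replace it daily.

Confirm that elongated myotubes have formed before judging expression. Photograph five random fields at fixed settings, multiply fluorescent area by total intensity, and verify by blot. This procedure has only been worked out for one myosin fragment, so choose the enzyme's harvest day with a time course around day 7.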